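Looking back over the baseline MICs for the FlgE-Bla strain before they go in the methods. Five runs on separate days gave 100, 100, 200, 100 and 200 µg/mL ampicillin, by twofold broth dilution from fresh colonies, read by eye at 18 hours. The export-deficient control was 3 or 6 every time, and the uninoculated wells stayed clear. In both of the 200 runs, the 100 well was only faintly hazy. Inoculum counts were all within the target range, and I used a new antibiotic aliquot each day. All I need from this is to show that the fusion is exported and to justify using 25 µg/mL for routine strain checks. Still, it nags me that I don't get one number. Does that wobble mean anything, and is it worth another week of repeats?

No, the wobble doesn't mean anything, and I wouldn't spend another week on it. A twofold dilution MIC is normally reproducible to within one dilution either way, and your five runs all fall on two adjacent steps. The faint haze suggests the endpoint sits close to 100 µg/mL, so small daily differences tip that well between clear and cloudy. More repeats would just give you more 100s and 200s. Keep those two runs scored as 200.

Both of your conclusions are comfortably supported. Even the least favourable comparison, 100 against 6, gives about a 16-fold difference in resistance that depends on export. Your 25 µg/mL is about fourfold above the control's highest MIC and fourfold below the fusion strain's lowest, so it's right in the middle of the window.

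For the methods, you could write: "Ampicillin MICs were determined by twofold broth dilution and read visually at 18 h. Across five independent experiments, the median MIC was 100 µg/mL (range 100 to 200) for the FlgE-Bla strain, compared with a range of 3 to 6 µg/mL for the export-deficient control. Routine strain checks used 25 µg/mL."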